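**Preculture sugar can reverse strain rankings in dense xylose fermentations with acetic acid**

When ranking hydrolyzate-adapted Scheffersomyces stipitis by xylose uptake, it is tempting to grow every inoculum on xylose to remove induction lag. That misses improved strains. In dense cultures with 5–15 g/L acetic acid, glucose-grown and xylose-grown inocula pick different winners, so test both.

Derivatives of NRRL Y-7124 adapted only in xylose-rich, dilute-acid switchgrass pretreatment liquor are no faster than the parent after xylose preculture, and some are slower. After glucose preculture they are two to three times as fast as the parent, which loses about two-thirds of its rate while they roughly keep theirs. Strains first adapted in glucose-rich, ammonia fiber expansion (AFEX) corn stover hydrolyzate lead after xylose preculture but resemble the parent after glucose preculture. Raising the acid level also slows glucose-grown cells proportionally more.

Liquor adaptation may improve the switch from glucose to xylose rather than the fully induced rate. That explanation isn't established, and the cells may simply leave glucose preculture in better condition.

The reversal is known for one liquor-adapted line in defined medium under the conditions below. With 40 g/L ethanol in place of acetic acid, dense glucose-grown AFEX-adapted cells do beat the parent, so don't carry rankings between stresses. Start with both precultures in similar systems too, but don't assume the same pattern for other parents, small inocula or earlier harvests. Xylose preculture alone suffices if only fully induced capacity matters.

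1. Grow every strain, including the parent, in two defined-medium precultures at pH 6 and 25°C for 96 h, one with 150 g/L glucose and one with 150 g/L xylose. Record residual sugar and ethanol at harvest to spot differences in the cells' condition.

2. Pitch each at an A620 of 50 into defined medium at pH 6.0 with 75 g/L xylose and 5, 10 or 15 g/L acetic acid.

3. Rank specific xylose uptake, averaged over the acid levels, against the parent separately for each preculture. Either ranking alone can miss about half of the improved strains.

4. Don't discard a strain for a poor glucose-grown rank, even if your process consumes glucose first. That ranking carries over only weakly to glucose-rich switchgrass hydrolyzate. A strain at the bottom can have the best volumetric ethanol productivity there and beat the parent in mixed sugars with acetic acid.

5. Advance the winners from both precultures, and choose among them in your real hydrolyzate using volumetric as well as specific rates.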